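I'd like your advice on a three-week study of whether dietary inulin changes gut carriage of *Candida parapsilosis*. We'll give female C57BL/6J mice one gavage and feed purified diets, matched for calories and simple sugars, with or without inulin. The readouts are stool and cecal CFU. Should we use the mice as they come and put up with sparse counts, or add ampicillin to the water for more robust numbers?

Reviewers usually ask whether one diet simply supplies more sugar, but you have matched that.

My concern is that your treatment probably acts through other organisms, and one option suppresses them. Boosting a signal by disabling the intermediary can give you a very precise measurement of an effect that is no longer there. Inulin is fermented by gut bacteria, so ampicillin could flatten the difference between diets and leave you reporting that fiber is irrelevant.

I would try untreated mice first. My grounds come from *C. glabrata*, which can remain for three weeks at roughly 10³ CFU/g of cecum in chow-fed mice after a single dose of 10⁸ cells. Only one facility stands behind that figure, and elsewhere the yeast can be gone in under a week, with no established explanation. Since both your species and your diets differ, treat it as a reason to check.

Pilot that dose on plain water, with several cages per diet and saline controls housed apart. Sample stool about twice a week and take ceca on day 21. Plate 0.1 mL undiluted from 50 mg in 1 mL, for a limit of 200 CFU/g, adding plates if colonies are few. Record the fraction positive as well as burden. Commit to the full study if controls stay negative and most mice on at least one diet hold a plateau through day 21.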